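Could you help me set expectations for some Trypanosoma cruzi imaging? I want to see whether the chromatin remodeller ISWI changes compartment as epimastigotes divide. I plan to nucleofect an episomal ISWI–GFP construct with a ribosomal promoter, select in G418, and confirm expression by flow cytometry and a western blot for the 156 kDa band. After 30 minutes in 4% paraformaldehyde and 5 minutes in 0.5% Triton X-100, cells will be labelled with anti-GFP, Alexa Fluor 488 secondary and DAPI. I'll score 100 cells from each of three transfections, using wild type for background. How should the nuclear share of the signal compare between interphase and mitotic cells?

Let's follow one ISWI molecule through division. It is made in the cytoplasm, imported into the nucleus, and then binds and releases chromatin. In a mammalian cell, the envelope would break down at mitosis and unbound protein would spread through the cytoplasm. Trypanosoma cruzi has a closed mitosis, so the envelope stays intact as the nucleus elongates and divides. Even if our molecule lets go of chromatin, it remains enclosed, and at 156 kDa it is far too large to leak readily through the pores. Leaving would require active export.

Could GFP send it to the wrong place? The tag would have to block import or disrupt folding substantially. That is possible, but GFP fusions to large nuclear proteins usually retain their targeting, and nothing here points to an exception. Such a defect would also show up in interphase, so it would be unlikely to mimic a mitotic shift. Episomal overexpression may add cytoplasmic signal in the brightest cells, and our western will reveal any substantial free GFP.

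Next, the molecule meets the fixative. Thirty minutes in 4% paraformaldehyde crosslinks it in place before Triton arrives, so selective extraction of a loosely bound mitotic pool should be minor. Trypanosome chromatin also does not condense into compact mitotic chromosomes, so we have little reason to expect antibody access to drop sharply.

We should therefore expect predominantly nuclear signal, with about the same nuclear share in interphase and mitosis. The signal should stretch with the dividing nucleus and partition into both daughters, though its pattern within the nucleus may change. We can measure background-subtracted, integrated nuclear signal over whole-cell signal, excluding the DAPI-bright kinetoplast from the nuclear mask and summing both nuclei where present. Only a few of each 100 cells will be mitotic, so we should seek out extra ones using nuclear shape, kinetoplasts and flagella.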